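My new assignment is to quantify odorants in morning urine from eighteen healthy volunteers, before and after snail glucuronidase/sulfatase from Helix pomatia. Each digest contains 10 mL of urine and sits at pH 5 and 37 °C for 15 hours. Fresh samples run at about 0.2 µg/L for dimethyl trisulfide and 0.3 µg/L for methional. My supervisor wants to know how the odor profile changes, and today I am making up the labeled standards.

Above all, I must size the digest spikes for a large rise: roughly fifteenfold for dimethyl trisulfide and tenfold for methional. Their functional groups suggest nothing to cleave, yet treatment releases or forms both from unidentified precursors. Assuming no change would overshoot my 5:1 analyte-to-standard calibration limit. Concentration × volume × rise gives 0.2 ng/mL × 10 mL × 15 = 30 ng of labeled trisulfide, and likewise 30 ng of labeled methional, added after incubation. These factors rest on few donors, so I will try several urines first and adjust toward 1:1.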